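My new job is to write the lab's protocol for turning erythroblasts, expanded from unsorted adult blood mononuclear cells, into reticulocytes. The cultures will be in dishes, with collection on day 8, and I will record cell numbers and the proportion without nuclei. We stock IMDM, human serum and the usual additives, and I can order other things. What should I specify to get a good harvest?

I mustn't choose IMDM just because we stock it. Even 10% serum leaves its day 8 enucleation near a quarter, whereas human plasma-like medium (HPLM) passes half and produces more cells. Whether IMDM catches up afterward is open, but our collection day is fixed.

I'll verify the gain on split batches, with supplements, density and feeding matched, comparing cell number times enucleated fraction. My protocol will specify HPLM with 2% human serum, 3 U/mL erythropoietin and 500 µg/mL holo-transferrin, with fresh medium on days 3 and 6.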